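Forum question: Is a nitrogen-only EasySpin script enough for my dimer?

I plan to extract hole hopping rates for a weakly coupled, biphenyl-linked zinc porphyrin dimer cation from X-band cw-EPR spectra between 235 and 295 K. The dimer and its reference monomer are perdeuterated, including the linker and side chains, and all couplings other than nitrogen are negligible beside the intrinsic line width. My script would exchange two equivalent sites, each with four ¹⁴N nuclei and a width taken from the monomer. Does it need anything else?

Best answer: Your model is the right one for this sample.

Extra work is called for in the ordinary, protonated versions of these cations. Their aryl protons have unresolved couplings of about 1 MHz, and nitrogen-only exchange simulations can fit poorly. The trouble might be that hopping modulates those couplings, or just that their static broadening has been left out. There you would constrain the proton couplings with ENDOR and exchange the largest ones along with nitrogen.

Your compounds are perdeuterated, however, and what remains unresolved is negligible beside the intrinsic width. That leaves no appreciable hidden coupling either to broaden the lines or to be averaged. Nitrogen plus a fixed width describes each site, so proceed as follows.

1. Compare the near-infrared bands of the monomer and dimer cations to check that the charge is localized.
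2. Record both EPR spectra at each temperature in the same solvent, avoiding saturation and overmodulation.
3. Measure a delocalized dimer of similar size, and drop any temperature at which it broadens. This keeps slow tumbling from being read as slow hopping.
4. Fit the monomer for its g value, nitrogen coupling and line width. You can use the exchange script itself with the rate set to 10⁻¹⁰ MHz.
5. Give the dimer eight nitrogens. In one state, the first four carry the full monomer coupling and the others carry zero. In the other state, swap them. Use equal populations, and do not halve the couplings yourself, since the exchange calculation does the averaging.
6. Hold the width at the monomer's value for that temperature and fit only the rate.
7. Scan the rate in both directions until the root-mean-square deviation rises by 5%. Report those bounds, noting that they exclude errors in the couplings.

Skip the ENDOR and run the nitrogen-only script as planned.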